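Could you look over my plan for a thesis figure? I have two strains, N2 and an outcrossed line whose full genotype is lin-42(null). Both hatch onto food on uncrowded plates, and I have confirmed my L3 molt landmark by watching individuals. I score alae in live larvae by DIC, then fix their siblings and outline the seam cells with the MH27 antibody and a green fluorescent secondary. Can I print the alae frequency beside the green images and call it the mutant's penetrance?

Yes, go ahead. Fluorescent seam labeling becomes a concern when it comes from an integrated multicopy reporter. Some of these, notably scm::gfp, can almost eliminate precocious alae in lin-42 nulls, so each needs checking against the unmarked mutant. Your green signal comes from antibodies applied after fixation, and your worms developed without any transgene. You are already measuring the unmarked mutant and need no additional control strain. Report the fractions with absent, partial and complete alae, give the sample sizes, and compare the mutant with N2 by Fisher's exact test.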